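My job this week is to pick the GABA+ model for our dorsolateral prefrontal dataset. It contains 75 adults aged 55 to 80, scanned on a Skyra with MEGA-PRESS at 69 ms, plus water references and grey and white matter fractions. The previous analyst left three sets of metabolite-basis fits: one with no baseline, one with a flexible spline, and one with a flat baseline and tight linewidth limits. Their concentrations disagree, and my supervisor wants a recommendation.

Most people would sort by residual and take the smallest. Here that could favour the worst option, because macromolecules make up around half the target peak and have no component of their own. The baseline-free model may smear GABA across them and the adjacent 3.2 ppm feature. The spline may eat into the peak. Either could look cleaner than a constrained fit that measures people more faithfully.

My deciding figure will therefore show the mean spectrum with every component, baseline and residual. I'll tolerate unfitted peaks if GABA avoids 3.2 ppm and the baseline stays level through 3.0 ppm.

I'll also try a stiff baseline with an extra two-proton Gaussian at 3.0 ppm, of 14 Hz FWHM, counting it plus GABA as GABA+. It must pass the same inspection.

Afterwards I'll test which estimates climb with grey matter fraction, using rank correlation on water-scaled values with no tissue correction and bivariate outliers removed. Resampling participants will show whether any model clearly lags. Support for this approach comes mostly from default fits in young adults, so I need to see the pattern in our older group myself.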